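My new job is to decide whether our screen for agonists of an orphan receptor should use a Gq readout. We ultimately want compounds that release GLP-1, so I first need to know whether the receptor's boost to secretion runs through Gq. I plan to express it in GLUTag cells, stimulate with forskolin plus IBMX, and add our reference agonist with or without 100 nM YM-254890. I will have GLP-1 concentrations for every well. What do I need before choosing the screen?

I could pick the wrong screen here, because even 100 nM YM suppresses forskolin/IBMX-evoked secretion in GLUTag cells lacking my receptor. I'll stimulate with 300 nM PMA, whose response YM spares. PMA can weaken receptor effects, so I'll use control and receptor-expressing cells to confirm that the stimulus survives YM and my agonist still works. Then I'll divide secretion with agonist by stimulus-only secretion, separately for vehicle and YM. A clear, unchanged boost doesn't need Gq, though PMA might mask a contribution by activating protein kinase C. If the boost shrinks, I'll recommend the Gq screen.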